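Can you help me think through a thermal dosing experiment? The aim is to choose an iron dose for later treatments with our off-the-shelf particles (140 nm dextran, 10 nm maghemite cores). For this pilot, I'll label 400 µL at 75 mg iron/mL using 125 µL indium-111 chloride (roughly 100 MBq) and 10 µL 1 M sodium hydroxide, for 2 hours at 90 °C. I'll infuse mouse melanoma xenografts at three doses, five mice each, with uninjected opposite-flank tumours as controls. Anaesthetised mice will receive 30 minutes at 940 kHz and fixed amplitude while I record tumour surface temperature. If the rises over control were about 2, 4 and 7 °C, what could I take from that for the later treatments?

We are calibrating with labelled particles and treating with stock ones, so let's ask whether labelling changes their heating. We start with 30 mg of iron, about 0.5 mmol, while 100 MBq of carrier-free indium-111 is roughly 60 pmol. That is about one indium atom per ten million iron atoms, far too little to alter the magnetism. Two hours at 90 °C is also mild for these cores, since maghemite is already fully oxidised and needs much higher temperatures to sinter or change phase. The 10 µmol of hydroxide is largely offset by the acid in which indium chloride normally comes, leaving little salt and little threat to the dextran. To blur doses whose effects differ nearly twofold, heating efficiency would have to shift by tens of percent, which is unlikely without marked aggregation.

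Labelling does dilute the suspension from 400 to 535 µL, giving about 56 mg iron/mL. We should therefore express doses as iron mass, because copying the volumes with undiluted stock would deliver about a third more.

Next, what does the thermometer see? The opposite flank accounts for anaesthetic cooling and, if similarly placed in the coil, background heating by the field. The surface loses heat to the air, though, so particle-rich regions inside will probably be warmer, possibly by a few degrees. That matters for absolute thermal dose but should preserve the ranking.

We can take the 2, 4 and 7 °C rises as a usable dose-response for the off-the-shelf particles, at the same field, tumour size and infusion conditions. If control surfaces sit at roughly 35 °C, we would reach about 37, 39 and 42 °C. The top dose is then our starting choice for conventional hyperthermia, with the middle dose giving milder warming, and we should use the recorded absolute temperatures to make the final selection.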